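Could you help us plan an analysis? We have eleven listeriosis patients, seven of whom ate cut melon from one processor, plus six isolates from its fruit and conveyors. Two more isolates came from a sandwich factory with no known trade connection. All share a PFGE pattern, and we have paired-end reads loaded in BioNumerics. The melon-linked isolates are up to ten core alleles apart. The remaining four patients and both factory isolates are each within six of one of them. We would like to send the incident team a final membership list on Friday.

Please treat those four patients and both factory isolates as undecided. Their distances fit membership, but also fit a lineage that reached several businesses independently. What will distinguish these explanations is whether they carry the few variants common to the melon clade. Here is my plan.

1. Broaden the sampling today. Sequence as many further processor isolates as you can, so that one isolate's peculiarities aren't mistaken for outbreak markers. Add PFGE matches known to be unrelated, and an outgroup with the same sequence type but a different pattern.

2. Run both allele callers and take the summary calls, with pairwise omission of missing loci. Assembly-based calls are an acceptable substitute. Assembly-free core calls can mislead even on a suitable tree, possibly because they leave more gaps.

3. Select neighbor joining and root on the outgroup. Take most care over this choice. Your divergent melon isolates need room for long branches. UPGMA imposes equal rates and could attach the factory isolates ahead of them. I would also avoid deciding by single linkage or a minimum spanning tree.

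4. Draft the list from the clade containing the processor isolates and seven exposed patients. Show allele distances alongside it.

5. Before Friday, confirm with whole-genome MLST and, ideally, SNPs. Map reads to a near relative, closed if available, discard variants occurring three or more to 1,000 bases, and infer a maximum likelihood tree with bootstraps. Check the SNP counts again without the outgroup.

6. Audit the boundary. Support for this workflow is still slim, so establish that known unrelated isolates are excluded. For every exclusion, tabulate the variants distinguishing it from all members. Where analyses differ, open the reads, as they treat indels, intergenic changes and tandem repeats differently.

Then agree the final list with the interviewers and traceback staff, marking any conflicting placements as unresolved.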